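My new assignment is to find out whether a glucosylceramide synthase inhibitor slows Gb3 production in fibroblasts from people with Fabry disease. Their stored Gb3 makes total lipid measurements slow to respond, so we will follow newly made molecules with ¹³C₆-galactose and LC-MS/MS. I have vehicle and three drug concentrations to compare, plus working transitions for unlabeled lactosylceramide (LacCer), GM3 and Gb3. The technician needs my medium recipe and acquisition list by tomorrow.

Most people would first reach for glucose-free DMEM to give the tracer less competition, or settle on low glucose as a compromise. Either reportedly leaves fibroblasts far less labeled than 25 mM glucose does. With a faint vehicle signal, I would have little room to measure inhibition. Presumably the cells need glucose to sustain lipid synthesis, while galactose enters by its own route.

My recipe is therefore fresh growth medium containing 25 mM glucose and 2.5 mM labeled galactose, with no starvation beforehand. Support for this choice is limited and the mechanism is unproven. If we want less glucose, I will first test 0, 5 and 25 mM for 24 hours at equal tracer, reading both labeled fraction and labeled amount per milligram of protein.

The acquisition list must allow for labeled UDP-galactose becoming UDP-glucose. Despite all that unlabeled glucose, I expect more than two thirds of labeled LacCer and GM3 at M+12. I will acquire M+6 and M+12 for all three lipids and add M+18 for Gb3, shifting singly charged precursors by 6.02 per labeled hexose.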